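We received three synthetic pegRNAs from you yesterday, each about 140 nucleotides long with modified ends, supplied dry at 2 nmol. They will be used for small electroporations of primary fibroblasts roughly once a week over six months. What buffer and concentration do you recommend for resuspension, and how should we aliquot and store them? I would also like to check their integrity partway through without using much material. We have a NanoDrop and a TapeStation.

Spin each tube down and add 20 µL of nuclease-free 10 mM Tris, 0.1 mM EDTA, pH 7.5, to give 100 µM (about 4.5 µg/µL). This keeps the volume added to each electroporation small. Nuclease-free water also works, though buffer is preferable for long storage. Allow ten minutes to dissolve, mix gently and keep on ice.

Store at −80 °C in low-binding tubes. Ten 2 µL aliquots, each thawed no more than three times, are practical, since smaller volumes dry out easily. Check your budget first, because 2 nmol over 26 weeks allows only about 75 pmol per week, and small electroporations often use 50 to 100 pmol each.

For integrity, use the TapeStation, as the NanoDrop cannot distinguish intact from degraded RNA. Dilute 0.5 µL of stock 1:100 now, measure its concentration on the NanoDrop, run it on an RNA ScreenTape after the kit's heat denaturation, and save the trace. Repeat with a stored aliquot at three months.

Look for one dominant peak without a growing smear or shoulder below it. Ignore the RIN score, which depends on ribosomal RNA, and expect the apparent size to be approximate. Loss of a few terminal bases will not show, so if editing declines, compare your working aliquot with an untouched one in the same electroporation.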